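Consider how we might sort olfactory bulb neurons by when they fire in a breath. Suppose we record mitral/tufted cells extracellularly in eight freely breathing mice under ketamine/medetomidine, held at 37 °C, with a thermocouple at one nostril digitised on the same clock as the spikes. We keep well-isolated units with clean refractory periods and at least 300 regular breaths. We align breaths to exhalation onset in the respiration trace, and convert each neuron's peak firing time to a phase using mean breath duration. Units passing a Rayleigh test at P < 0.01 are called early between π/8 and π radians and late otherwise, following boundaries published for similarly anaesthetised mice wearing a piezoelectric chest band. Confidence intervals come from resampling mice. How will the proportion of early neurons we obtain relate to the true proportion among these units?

From the neuron's side, each breath brings air over the epithelium, a wave of sensory input and a preferred moment to fire. Your sensor changes none of that, but it does set the zero against which that moment is labelled. A chest band follows body wall movement, whereas a thermocouple must be warmed by exhaled air, with a delay that depends on its size, placement, filtering and your onset rule. Sharing a clock with the spikes doesn't remove that delay.

At roughly two to three breaths per second, π/8 is only about 20–30 ms. A plausible difference between sensors of a few tens of milliseconds is therefore as large as your first boundary's distance from zero. If the thermocouple marks onset late, every neuron appears to fire earlier. Cells just after π/8 slip into your late class, while cells just after π become early. These exchanges would cancel if equally many cells lay near each boundary, but mitral and tufted cells cluster at preferred phases, so a boundary cutting through a cluster could move a substantial share. The Rayleigh test is unchanged by this rotation, and resampling mice cannot reveal an offset they all share.

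The neuron also experiences breaths of varying length, so using the mean duration blurs its phase. With 300 regular breaths, that should be minor by comparison.

Your proportion is therefore liable to be systematically biased relative to the published definition, and its confidence interval may exclude the true value. The size and direction depend on the offset and the phase distribution, with little error only if both boundaries fall in sparse regions. Record a chest band and thermocouple together in a few mice under the same anaesthetic, correct the onset times by the measured offset, and then classify the units.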